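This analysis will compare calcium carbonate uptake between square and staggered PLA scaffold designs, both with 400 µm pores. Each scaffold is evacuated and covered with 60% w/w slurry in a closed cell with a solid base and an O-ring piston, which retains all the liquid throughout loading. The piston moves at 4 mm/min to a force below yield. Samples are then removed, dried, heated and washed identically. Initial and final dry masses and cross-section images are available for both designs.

Keep the 4 mm/min setting and compare the designs as planned. Slow pressing is a concern when a mould lets water escape, because concentrated slurry probably thickens before entering the pores, and such moulds call for about 100–200 mm/min. This cell retains all its liquid, so a longer stroke cannot drain the slurry. Calculate each coating fraction as mass gained divided by final mass, and report the difference between design means with a confidence interval. Use the cross-sections, as usual, to confirm that the coating extends inside.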